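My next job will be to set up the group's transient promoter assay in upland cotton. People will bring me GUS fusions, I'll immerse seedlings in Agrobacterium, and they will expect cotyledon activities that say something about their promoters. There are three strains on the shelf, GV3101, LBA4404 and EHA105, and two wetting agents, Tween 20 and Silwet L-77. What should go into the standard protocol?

Picking the brightest combination would also stress the plants most. LBA4404 can deliver roughly four times EHA105's activity and ten times GV3101's, though not necessarily for every promoter, and it induces the wound marker GhWRKY40 most strongly. Silwet likewise raises signal and marker together. Tween raises signal without pushing the marker further, so that is the gain to take first. I'll write in EHA105 with 0.01% Tween 20 as our default, and try LBA4404 only when someone's signal is limiting and stress wouldn't confound their question.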